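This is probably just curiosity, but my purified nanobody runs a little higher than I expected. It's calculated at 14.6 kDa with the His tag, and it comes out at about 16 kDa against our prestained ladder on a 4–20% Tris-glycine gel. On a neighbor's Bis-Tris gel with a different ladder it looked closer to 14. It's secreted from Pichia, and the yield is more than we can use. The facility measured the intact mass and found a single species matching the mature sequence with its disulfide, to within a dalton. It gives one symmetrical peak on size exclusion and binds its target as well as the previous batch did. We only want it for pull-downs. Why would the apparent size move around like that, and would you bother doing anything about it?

Your nanobody is fine, and I wouldn't do anything about it. An intact mass within a dalton settles its identity and rules out a retained leader or glycosylation in the species measured, while size exclusion and binding show that it behaves properly.

SDS-PAGE only estimates size relative to the markers, and a difference of 1 to 2 kDa is ordinary for a protein this small. The contributions, likeliest first, are these:

1. The ladders differ. Prestained markers carry dye that changes their mobility, so their labeled sizes are approximate and vary between products.
2. The gel chemistries differ. Tris-glycine and Bis-Tris gels run at different pH values with different buffer ions, which shifts markers and samples unequally. Manufacturers often list different apparent sizes for the same ladder in each system.
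3. The protein has its own quirks. SDS binding depends on composition, and His tags often make small proteins run slightly high. The disulfide can also shift the band if only one of the samples was reduced.

If you're curious, run it reduced beside both prestained ladders and an unstained one on a single gel, which will show how much of the difference comes from the markers. Otherwise, note that it runs at about 16 kDa in your system and keep an aliquot as a reference for future batches.

For the pull-downs, remember that any nanobody released from the beads will appear at this position and could mask a small binding partner. Covalent coupling, for example to NHS-activated agarose at around 1 mg per mL of resin, largely avoids that. Exchange it into an amine-free buffer such as PBS first, since Tris competes in the reaction, and freeze the surplus in single-use aliquots.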